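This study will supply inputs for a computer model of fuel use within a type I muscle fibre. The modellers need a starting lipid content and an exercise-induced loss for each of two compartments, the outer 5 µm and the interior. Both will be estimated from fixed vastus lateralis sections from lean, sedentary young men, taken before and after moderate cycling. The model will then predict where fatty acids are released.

Taking the inputs from routine Oil Red O images would be the conventional route. However, that stain weights lipid towards the periphery relative to BODIPY 493/503 and may miss interior loss, so the model could inherit a dye-dependent peripheral preference.

We will use BODIPY, which detects more droplets and quantifies content more repeatably, although it is not proven unbiased. Sections will be imaged within a day and uniformly thresholded. Compartment content will be 100 × stained area / compartment area. We will assign different depletion rates only if the BODIPY region-by-time interaction supports them.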